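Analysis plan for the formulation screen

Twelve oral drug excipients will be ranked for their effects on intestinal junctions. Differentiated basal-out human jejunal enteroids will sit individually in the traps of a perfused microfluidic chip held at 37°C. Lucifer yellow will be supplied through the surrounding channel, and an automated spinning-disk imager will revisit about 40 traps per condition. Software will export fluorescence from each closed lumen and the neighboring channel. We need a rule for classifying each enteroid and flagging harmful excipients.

Classification will depend on whether a loaded lumen keeps its dye. Trapping an enteroid on a chip leaves its apical pumps facing a sealed space, where Lucifer yellow can accumulate, probably through BCRP. Software that flags bright lumens would then reject healthy enteroids and favor excipients that open junctions.

1. We will validate the behavior first, since it is thinly documented and has not appeared consistently across laboratories. Actin staining will establish orientation, and an untreated time course will show whether and when accumulation plateaus. If controls instead stay dark and fill after EDTA, we will score exclusion.
2. Small, round, thin-walled objects will form a separate category because their barriers may be immature.
3. Chips will receive 100 µM dye for 30 minutes, adjusted to the observed plateau. The end of loading defines time zero, when excipient or vehicle will be introduced.
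4. Imaging will continue for 90 minutes with dye and calcium in the perfusate. The pipeline will compute R as lumen intensity over neighboring channel intensity, and retention as R(t)/R(0).
5. EDTA will then be perfused above the total divalent cation concentration. At 30 minutes, previously sealed lumens should show a steep decline, with R nearing one.
6. The retention threshold will be placed between the untreated and EDTA distributions. An intact call requires loading, retention above threshold and release. Objects that never load will be labeled indeterminate, because weak transport and leakage both explain them.
7. A duplicate chip will switch to dye-free perfusate after loading, so that continued pumping cannot hide a slow leak. Its readout will be background-subtracted luminal intensity as a fraction of the initial value.
8. Another will be loaded with Ko143 to test BCRP's contribution, which remains inferred and matters because some excipients inhibit efflux.

Excipients will be ranked by the fraction of loaded enteroids failing retention relative to vehicle, with hits confirmed on the dye-free chip.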